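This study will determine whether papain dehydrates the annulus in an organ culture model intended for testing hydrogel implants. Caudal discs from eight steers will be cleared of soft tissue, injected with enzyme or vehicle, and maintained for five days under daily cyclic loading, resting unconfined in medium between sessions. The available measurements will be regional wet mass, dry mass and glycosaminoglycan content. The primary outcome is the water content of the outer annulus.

Dehydration will be judged against fresh tissue. Vehicle discs may accumulate water in the outer annulus, so a comparison with vehicle alone could mistake their gain for a loss caused by papain. Each steer will therefore contribute randomly allocated discs to vehicle, papain and an uncultured group sampled at dissection. Because support for this swelling is sparse and mixed, a fresh-versus-vehicle pilot will check it and confirm the sample size.

Washing and harvest time within the loading cycle will be standardized. Separate pieces of about 50 mg from outer annulus, inner annulus and nucleus will be weighed promptly and lyophilized to constant mass, giving water (%) = 100 × (wet − dry)/wet.

Regional models will include steer and estimate all three pairwise contrasts with Tukey-adjusted intervals. Papain below fresh will count as dehydration, with any vehicle gain reported alongside it. If vehicle exceeds fresh and the papain minus fresh interval lies within a prespecified margin, we will conclude that treated tissue lacked culture swelling, without inferring protection. Tissue and medium glycosaminoglycan will verify digestion.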